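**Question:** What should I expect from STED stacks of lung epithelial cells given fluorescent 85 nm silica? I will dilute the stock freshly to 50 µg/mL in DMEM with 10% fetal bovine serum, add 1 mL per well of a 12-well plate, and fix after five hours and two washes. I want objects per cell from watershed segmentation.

**Best answer:** Spot counting always raises the possibility that many units will fuse into one object and depress the total. For that to wreck the measurement, they must collect into masses that the software cannot divide. Silica can do so on cells in serum-free medium, saturating the detector however good the suspension looked.

Your medium, however, contains 10% serum, which at this dose prevents those large agglomerates, probably through adsorbed protein. Expect discrete spots, averaging roughly 100–350 per cell, most of them apparently single particles. Go ahead with about 30 nm pixels and 130 nm steps, deconvolve, threshold and segment, and count the objects wholly inside each cell.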